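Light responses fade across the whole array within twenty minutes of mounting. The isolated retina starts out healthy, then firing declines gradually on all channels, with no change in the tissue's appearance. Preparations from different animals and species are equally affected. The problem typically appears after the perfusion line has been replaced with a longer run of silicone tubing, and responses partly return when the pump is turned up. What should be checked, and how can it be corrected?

The likeliest cause is oxygen escaping through the silicone, which is very permeable to gases. Faster flow helps because it delivers more oxygen and leaves less time for loss. Replace the long run with PEEK, stainless steel or thick-walled FEP, keeping flexible tubing only at the pump head and joints. Move the reservoir close, bubble with 95% oxygen and 5% carbon dioxide for at least 20 minutes beforehand, and aim for 4 to 6 ml/min.

The quickest test is to refit the old short line and run a fresh retina at the same measured flow. To separate the causes, check these in order:

1. Compare dissolved oxygen in the reservoir and at the chamber inlet. A large drop confirms gas loss.
2. Compare pH at the same points. Escaping carbon dioxide pushes bicarbonate medium above 7.4, and the same tubing change corrects this.
3. Time the outflow into a measuring cylinder. If flow has fallen, clear any kinks and adjust the pump clamp.
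4. Measure temperature beside the tissue. If it has dropped, put the heater immediately before the chamber.

If all four are normal, suspect residues from the new tubing and flush it thoroughly or replace it. If you must keep the silicone, sleeve it in a wider tube flushed with carbogen, or regas the medium just before the chamber.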